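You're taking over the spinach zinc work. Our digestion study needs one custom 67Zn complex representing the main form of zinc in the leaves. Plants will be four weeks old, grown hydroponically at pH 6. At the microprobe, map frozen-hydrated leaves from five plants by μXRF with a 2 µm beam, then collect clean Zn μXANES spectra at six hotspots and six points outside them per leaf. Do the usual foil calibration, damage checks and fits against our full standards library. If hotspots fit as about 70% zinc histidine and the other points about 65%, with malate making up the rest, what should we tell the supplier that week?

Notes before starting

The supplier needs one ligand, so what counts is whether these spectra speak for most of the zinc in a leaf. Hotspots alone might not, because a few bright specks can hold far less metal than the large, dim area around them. Do my thirty outside points represent that dim area? Nothing in the plan shows that they do. They must yield clean spectra from a 2 µm spot, which favours places with more zinc than usual. I may therefore be comparing very rich tissue with fairly rich tissue, and the two could agree closely while most of the leaf's zinc is bound differently. Calibration, damage checks and a full library make each fit more trustworthy, but cannot speak for tissue I never sampled.

On those numbers, I can say only that histidine-like coordination dominates at the measured locations. Whole-leaf speciation remains open, so I'll ask the supplier to hold the synthesis until we have broad-beam XANES from matched frozen, intact leaves, ideally in the same session. If that spectrum resembles the hotspots, we order 67Zn histidine. If it is mainly malate-like or something else, we order that form, since the digestion study concerns the whole leaf.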